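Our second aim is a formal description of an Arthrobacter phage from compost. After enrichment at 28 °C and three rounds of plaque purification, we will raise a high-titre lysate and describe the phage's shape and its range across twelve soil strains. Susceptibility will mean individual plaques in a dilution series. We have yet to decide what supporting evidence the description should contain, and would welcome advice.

Clearing without infection, the familiar fault of spot tests, is excluded by your requirement for individual plaques.

What remains is that several observations will be filed under one name, with only an isolation procedure to show that they concern one organism. Separate tests on a mixed sample can each pick out a different member, and the combined description may fit neither. The micrograph could show the commoner phage, while some of the twelve strains support only the other. The published range would then be too broad by every strain that the pictured phage cannot infect.

Two unrelated phages can persist through three plaque purifications. The reason is unsettled, though adhering particles and prophages from the propagation host are candidates. I recommend writing the following into the aim. Sequence the assayed lysate and inspect every well-covered contig of a de novo assembly, checking also for mixed bases, since close relatives can collapse together. Measure capsids and entire tails on many intact particles before averaging anything. If there are two genomes and two forms, compare tape measure genes: one about 1.5 times the length of the other should go with a tail about 1.5 times as long. This match is provisional, and needs a difference well beyond measurement scatter. Confirm plaques from each host by genome-specific PCR, with an uninfected lawn control. Without these checks, report the range of the lysate and state that its purity was not independently confirmed.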